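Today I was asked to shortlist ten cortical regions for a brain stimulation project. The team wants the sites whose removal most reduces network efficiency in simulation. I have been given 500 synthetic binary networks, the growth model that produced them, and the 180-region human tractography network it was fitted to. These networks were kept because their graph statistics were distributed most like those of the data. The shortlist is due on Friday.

Long edges have an outsized say in which regions are hubs, yet misplacing them costs less on the distribution score, max(KS), than misplacing short ones. Short edges dominate through clustering. My 500 networks were therefore selected mostly for local structure, and deleting their nodes could confidently nominate the wrong sites.

Before any deletions, I will correlate each network's regional degree ranks with the real ones. I will then sort edges into under 30 mm, 30–90 mm and over 90 mm, and calculate the share of real edges recovered and the share of generated edges that are false. The longest band matters most here. I also need individual connectomes at matching parcellation and density, to see how closely real people agree.

If the networks fall short, I will test whether the rule's favourite long edges exist more often than chance within 10 mm distance windows. If they do not, the rule needs changing, since rescoring the same samples is unlikely to restore the hubs. Friday's shortlist would then come from the measured network.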